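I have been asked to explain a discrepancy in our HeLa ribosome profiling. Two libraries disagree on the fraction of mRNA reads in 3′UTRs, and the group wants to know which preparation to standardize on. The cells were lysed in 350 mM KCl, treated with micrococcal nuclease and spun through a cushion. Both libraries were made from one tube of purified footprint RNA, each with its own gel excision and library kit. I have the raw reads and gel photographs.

My first thought is library preparation, but should I worry about the digest? With micrococcal nuclease, 3′UTR footprints tend to survive high salt and disappear with heavier digestion. A sample cut at 350 mM can therefore show a larger share than one cut at 100 mM, even with equal enzyme units. Labs have had mixed results on this, so anyone comparing buffers should check by titrating nuclease on split lysate at each salt concentration.

These libraries, however, came from the same tube of purified RNA. They shared their salt, enzyme and incubation, so none of those can explain the disagreement. A titration would tell me nothing about it.

I will do the ordinary technical comparison. I'll trim and map both libraries identically, then recalculate 3′UTR reads divided by all mRNA reads. Next I'll compare gel boundaries and insert lengths, since a lower cut could recover more short 3′UTR fragments. If the gap persists within matched lengths, I'll examine duplication and ligation bias. Then I'll recommend one size window and one kit.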